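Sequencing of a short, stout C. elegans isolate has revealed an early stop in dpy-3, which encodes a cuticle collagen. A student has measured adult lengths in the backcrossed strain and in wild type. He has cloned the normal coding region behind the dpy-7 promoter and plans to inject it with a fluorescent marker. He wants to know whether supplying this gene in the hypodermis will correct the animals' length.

A transgene restores length when it delivers a working product where and when the animal needs it. The right promoter therefore depends on the product.

For a Smad such as SMA-3, the dpy-7 and rol-6 promoters can reach the hypodermis and still give no rescue, perhaps because their activity pulses with the molts, though this is untested. In that situation, one starts with elt-3 and retests failed constructs together with pharyngeal expression, where they may add considerable length. Experience differs between labs, so that preference needs checking side by side.

Here the missing product is a cuticle collagen. The hypodermis normally makes it in pulses as each cuticle is built, and a collagen promoter supplies that kind of expression. The student should proceed with dpy-7 as planned.

1. Use the backcrossed stop mutant, since a likely null reduces interference from altered protein.
2. Put the same cassette under the native dpy-3 promoter to establish attainable rescue. Keep small introns, leave out any large ones, and verify any tag.
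3. Inject each construct separately with the marker, and recover several independent lines. Choose fluorescent larvae so that adult size cannot influence selection.
4. Grow synchronized broods at 20°C. Measure carriers and non-carrier siblings 96 hours after egg laying, then again once all are laying, at about 120 hours. The later reading guards against differences in maturity.
5. Siblings share a background and a plate, so they provide the baseline. For each line, percentage gain is 100 × (carrier mean / sibling mean − 1).
6. Compare those gains with the native-promoter gains.

Consistent gains approaching that benchmark show that hypodermal DPY-3 corrects the defect. If neither construct rescues, he should examine the cassette, its dose and whether the stop really causes the phenotype.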